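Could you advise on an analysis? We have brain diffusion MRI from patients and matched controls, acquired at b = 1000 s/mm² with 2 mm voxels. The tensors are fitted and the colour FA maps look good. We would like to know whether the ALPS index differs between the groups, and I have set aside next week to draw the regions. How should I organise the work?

Before drawing, make a map that exposes crossing fibres. Colour shows only the dominant direction, so a pure blue or green voxel with normal FA can hide left–right fibres. These raise Dxx and inflate ALPS, possibly more in one group.

1. Divide the middle tensor eigenvalue by the smallest, giving λ2/λ3.
2. Black out voxels above 1.8 on a copy of the colour map. This cutoff is empirical, so check on pilot scans that it darkens known crossings and spares coherent tracts, then fix it.
3. Blinded to group, place 2 × 2 voxel regions in the projection and association bands beside each lateral ventricle body, avoiding black voxels and lesions.
4. Calculate (Dxx,proj + Dxx,assoc)/(Dyy,proj + Dzz,assoc).
5. Repeat placement independently on the ordinary map and report both indices.

Expect lower adjusted values. A group difference that shrinks may partly reflect fibre architecture. However, the mask misses shallow or sparse crossings and may remove real perivascular signal, so do not present either index as a validated measure of glymphatic function.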